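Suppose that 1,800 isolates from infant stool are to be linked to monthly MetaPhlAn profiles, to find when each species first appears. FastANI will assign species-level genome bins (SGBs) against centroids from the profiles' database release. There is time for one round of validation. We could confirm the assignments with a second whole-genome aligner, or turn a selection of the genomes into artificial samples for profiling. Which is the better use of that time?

Begin with where the labels originate. One method writes them on the specimens, and another writes them on the measurements. Methods that examine different features can disagree reproducibly, and repeating one of them with a similar tool leaves that disagreement unexamined.

A second aligner would judge overall similarity, much as FastANI does. MetaPhlAn looks for marker genes. Both aligners might therefore agree on a bin whose members the profiler always reports elsewhere, and the matching database does not prevent this. An early coloniser would seem never to arrive, or would be given another bin's arrival date.

The artificial samples are the better choice, because they reveal the name under which each organism will actually be counted. Provisionally accept FastANI hits above 94% identity and 30% aligned fraction. Draw genomes at random from every bin, however strong its matches. Three to five is a sensible start, though that number has not been tested. Add all the genomes that failed.

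Simulate each separately with ART at tenfold coverage and the study's read length, then profile it just as the stools are profiled. Rename any bin whose tested members unanimously return another SGB, and examine all members of bins with divided results. Label the failures from the profiler where possible. Finally, join on the identifier as MetaPhlAn prints it, including any group suffix.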